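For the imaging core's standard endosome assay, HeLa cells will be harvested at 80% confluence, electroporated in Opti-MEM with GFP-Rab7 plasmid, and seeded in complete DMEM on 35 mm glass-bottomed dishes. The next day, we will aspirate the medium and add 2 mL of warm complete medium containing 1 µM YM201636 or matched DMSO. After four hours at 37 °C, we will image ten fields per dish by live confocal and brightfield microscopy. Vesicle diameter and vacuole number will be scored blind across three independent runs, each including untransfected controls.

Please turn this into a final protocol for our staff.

YM201636 at 1 µM should inhibit PIKfyve well enough to produce obvious vacuoles in HeLa cells within four hours. The likeliest competing cause of enlargement is GFP-Rab7 itself, since high expression can cluster and swell late endosomes. However, both arms carry the same reporter, and brightfield images of the untransfected controls will show whether vacuolation depends on it.

Electroporation stresses membranes, and Opti-MEM briefly deprives cells of serum, but overnight recovery in complete DMEM makes either an unlikely source of a drug-specific difference. Fresh medium stimulates nutrient signalling and removes accumulated ammonia, both of which can affect lysosome size, yet every dish gets the same exchange. Serum may bind some inhibitor, though probably too little to hide such a strong phenotype, and DMSO is matched. Phenol red adds little background in a confocal section, while a single imaging session gives light damage little time to develop. I see no reason to alter the assay.

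Staff should harvest HeLa cells at 80% confluence, electroporate them in Opti-MEM with GFP-Rab7 plasmid using the core's usual settings, and seed them in complete DMEM on 35 mm glass-bottomed dishes alongside untransfected controls. The next day, they should aspirate the medium and add 2 mL of warm complete medium containing 1 µM YM201636 or matched DMSO. After four hours at 37 °C, they should image ten fields per dish by live confocal and brightfield microscopy, then score vesicle diameter and vacuole number blind. The assay is performed three times independently, with each run counting as one replicate.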